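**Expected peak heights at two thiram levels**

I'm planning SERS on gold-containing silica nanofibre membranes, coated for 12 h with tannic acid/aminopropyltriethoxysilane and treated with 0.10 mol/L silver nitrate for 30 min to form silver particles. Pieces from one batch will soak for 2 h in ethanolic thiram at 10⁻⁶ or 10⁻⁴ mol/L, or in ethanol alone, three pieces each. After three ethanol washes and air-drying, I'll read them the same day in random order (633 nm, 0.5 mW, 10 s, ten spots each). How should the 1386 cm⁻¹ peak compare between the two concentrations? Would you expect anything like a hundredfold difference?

The 1386 cm⁻¹ peak should be clearly taller at 10⁻⁴ mol/L, but I would expect much less than a hundredfold difference. Several-fold, perhaps two to ten times, is a rough guide, with the exact ratio depending on your membrane.

The signal comes mainly from thiram bound to silver, particularly in the small number of gaps where enhancement is strongest. Thiram binds tightly through sulfur, usually with cleavage of its disulfide bond, so 10⁻⁶ mol/L can already occupy an appreciable share of those sites in two hours. At 10⁻⁴ mol/L, the surface is likely to be approaching saturation, and the ethanol washes remove most of the unbound excess. Peak height therefore rises much more slowly than concentration, often looking roughly linear against its logarithm over a limited range.

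Silver tarnishing or loss of thiram could weaken the signal over weeks in air, but your pieces come from one batch and are read the same day in random order. Little will change in those hours, and any slight drift will not favour either concentration.

Average the ten baseline-corrected readings on each piece, subtract the ethanol-only mean at the same position, and compare the concentrations using the three pieces as replicates. You should find little or no peak with ethanol alone, a distinct one at 10⁻⁶ mol/L, and the strongest at 10⁻⁴ mol/L.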